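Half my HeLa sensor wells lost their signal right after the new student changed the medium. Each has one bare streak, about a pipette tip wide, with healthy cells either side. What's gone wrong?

Almost certainly the pipette or aspirator tip was dragged across the bottom and scraped the cells off the sensing area. A single tip-wide streak with healthy cells beside it is just what that looks like, and it's an easy beginner's mistake.

Check whether the sensor was scratched too. Look along the streak under the microscope for damaged metal, and run the instrument's well check. A reading near the cell-free baseline means you have probably only lost cells, while an open circuit, missing resonance or other error suggests damage. Reseat the plate before writing those wells off, as it may have shifted during feeding.

Exclude the scraped wells from this run. HeLa cells will usually close the gap in a few days, but a healing layer isn't comparable with an undisturbed one. Reseed if the remaining wells don't cover your conditions and controls, and retire any with scratched sensors.

For next time, show the student how to tilt the plate, rest the tip on the side wall, leave a little medium behind and dispense slowly down the wall. A hand pipette is easier to control than the aspirator, and one practice round on a spare plate of cells, checked under the microscope, usually sorts it out.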